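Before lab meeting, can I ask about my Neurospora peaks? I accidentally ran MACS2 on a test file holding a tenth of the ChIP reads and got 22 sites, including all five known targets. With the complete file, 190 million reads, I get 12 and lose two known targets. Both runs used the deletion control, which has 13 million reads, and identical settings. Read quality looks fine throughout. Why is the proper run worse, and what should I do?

The likeliest cause is that your ChIP is about fifteen times deeper than its control. MACS2 scales the ChIP down to match, which can lose sites that subsampling keeps. The mechanism is uncertain, but one suspect is the duplicate filter, which by default keeps only one read per position and strand. Neurospora's genome is about 40 Mb, so single-end reads have only about 80 million possible starts. Real peaks hit that ceiling early while the background keeps filling in, which flattens the enrichment. Your test file had much less saturation and nearly matched depths.

Repeat your accident properly. From a BAM that hasn't been deduplicated, draw five random 10% subsamples (samtools view -b -s 1.1, changing the seed before the decimal point). Call each against the deletion with -g 4e7 and keep the sites that recur. If the reads are paired, use -f BAMPE, which makes chance duplicates much rarer.

To check completeness, call each again with -p 0.001 --scale-to large --nomodel and --extsize set to your fragment length. These lists will be mostly noise, so run irreproducible discovery rate (IDR) analysis on every pair and keep peaks that consistently pass 0.01. Agreement with the default calls suggests strict thresholds aren't hiding sites. If they disagree, try other subsample depths.

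To test the duplicate explanation, compare the redundant rates in the two logs, then see whether --keep-dup all restores the two targets in the full file. Using --keep-dup auto is more cautious, though it can still clip strong peaks. Trying --scale-to large on the full file is unproven and magnifies control noise. Also compare the estimated fragment sizes, and if they differ much, fix both with --nomodel and --extsize. In IGV, real sites should show staggered reads on both strands and little in the deletion, whereas PCR artefacts form stacks at one position.

For lab meeting, show the tracks at all five known targets and call the 22 sites provisional. Subsamples share their library's artefacts, so new sites need ChIP-qPCR against the deletion or a biological replicate. Recovering all five from 19 million reads is good evidence that the ChIP worked, and that depth is ample for this genome, so I wouldn't redo it over the missing peaks.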